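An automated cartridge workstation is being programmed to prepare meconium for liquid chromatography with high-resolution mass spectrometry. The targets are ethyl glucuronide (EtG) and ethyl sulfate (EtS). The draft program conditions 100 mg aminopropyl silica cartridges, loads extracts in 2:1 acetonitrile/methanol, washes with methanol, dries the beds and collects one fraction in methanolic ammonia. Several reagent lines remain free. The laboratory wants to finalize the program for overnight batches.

The ammonia reservoir contains methanol, and that eluent releases meconium interferences whether a person or a robot delivers it. High mass resolution may distinguish overlapping signals, but it cannot restore ions lost to suppression in the source.

Program two collections. The first uses 1 mL of ammonium hydroxide (25% stock) and acetonitrile, mixed 5:95, to recover EtS while the bed retains EtG and impurities. Switch to waste for 1 mL of 1% formic acid in methanol. At this point in the sequence, the dilute acid displaces impurities and leaves EtG in place. Add a 1 mL methanol rinse, dry for three minutes, and make the second collection with 1 mL of 3% formic acid in methanol to recover EtG.

Use separate tubes through evaporation to avoid generating ammonium formate. Fill and cap the reservoirs just before each batch, since both modifiers are volatile.

These conditions have limited validation, and automated flow and drying may shift the separation. Before running unattended, process spiked meconium and measure every fraction, including the waste. Quantify specimens against matrix-matched calibrators.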